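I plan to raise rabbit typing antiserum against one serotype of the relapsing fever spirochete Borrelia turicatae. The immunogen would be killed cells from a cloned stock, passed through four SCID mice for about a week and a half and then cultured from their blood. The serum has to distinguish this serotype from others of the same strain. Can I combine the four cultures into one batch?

Keep them apart until you know what each expresses. The related B. hermsii switches its variable major protein by gene conversion without any antibody, and most day-10 blood cultures from SCID mice given a large dose of strain DAH hold both founder and variants. Expect something similar in your species and check for it, since a mixed immunogen can raise antibodies to the very serotypes you want to exclude.

Use your four mice as a pilot. Save some inoculum, bleed on day 3 and on your intended harvest day, and test every sample before and after culture. Amplify the expression locus with primers suited to B. turicatae, compare restriction patterns, and inspect sequence traces for overlapping peaks. Include a known mixture to learn how small a minority you can see.

If only the late samples are mixed, a harvest near day 3 is the first thing to attempt, yield permitting. A mixed stock would instead suggest recloning, and mixtures seen only after culture would suggest shorter outgrowth. Immunize only with cultures that individually meet your purity requirement.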